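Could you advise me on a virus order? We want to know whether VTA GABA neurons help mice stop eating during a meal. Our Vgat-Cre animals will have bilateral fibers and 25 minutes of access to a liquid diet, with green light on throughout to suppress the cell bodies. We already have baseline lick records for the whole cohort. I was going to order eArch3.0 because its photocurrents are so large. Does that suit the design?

Order eNpHR3.0 instead. In these neurons, eArch3.0 inhibition can wane within a minute, so unchanged feeding could be a false negative. With continuous 532 or 561 nm light at about 10 mW, eNpHR3.0 can keep working for half an hour. Neither large currents elsewhere nor responses to short pulses establish that endurance.

Evidence is limited and labs disagree, so run a 25-minute optrode pilot. Calculate 100 × light-on firing / light-off firing during comparable feeding, using seconds-long bins for the first minute and minute-long bins afterward. Late suppression should match early suppression.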